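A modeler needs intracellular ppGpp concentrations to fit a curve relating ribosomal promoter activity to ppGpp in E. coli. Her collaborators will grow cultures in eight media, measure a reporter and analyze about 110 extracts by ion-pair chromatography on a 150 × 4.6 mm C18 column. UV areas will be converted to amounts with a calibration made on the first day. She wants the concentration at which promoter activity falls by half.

Schedule a 50 mM EDTA wash at pH 8.0 about every 20–25 injections. The reason follows from how an area arises.

For an amount n, the area is A = k × r × f × n, where k is the calibration slope, r is extraction recovery and f is the fraction of the peak integrated. Simple calibration reports A/k, which equals r × f × n. Both losses therefore shift the fitted midpoint downward.

Initially f is near one. After 30–50 injections of a roughly 250-injection lifetime, ppGpp can develop a flat component that escapes integration. Because f is then unknown and changing, it must be restored physically. Phosphate-binding divalent metals are the likely cause, although this is inferred from EDTA's effect, on limited evidence.

1. To keep f near one, verify pH 8 tolerance, then pass 20 mL of 5% acetonitrile, 20–30 mL of the EDTA and, promptly, 30 mL of 5% acetonitrile to prevent precipitation. Wash with organic solvent and reload the ion-pair reagent until retention is steady.
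2. Treat that schedule as a starting point. Compare a ppGpp standard's area, width and symmetry with first-day values every ten injections. Wash earlier if it deforms, and suspect damage if washing fails.
3. Confirm that A is measurable using extracts spiked at expected levels. Otherwise, measure ppGpp and pppGpp on a 5 µm, 150 × 4.6 mm strong anion-exchange column, with 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile, at 1.5 mL/min and 252 nm. Basal levels need about five OD600 units. Reconfirm peaks by spiking every 10–20 runs.
4. Preserve n by filtering cells rapidly into cold acetic acid, since centrifugation disturbs nucleotide pools.
5. Spike frozen samples before extraction to obtain r = (spiked area − unspiked area) / pure standard area. Expect to lose about half.

Finally, calculate n = A/(k × r), scale to the whole extract, divide by total cell volume and fit the curve.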